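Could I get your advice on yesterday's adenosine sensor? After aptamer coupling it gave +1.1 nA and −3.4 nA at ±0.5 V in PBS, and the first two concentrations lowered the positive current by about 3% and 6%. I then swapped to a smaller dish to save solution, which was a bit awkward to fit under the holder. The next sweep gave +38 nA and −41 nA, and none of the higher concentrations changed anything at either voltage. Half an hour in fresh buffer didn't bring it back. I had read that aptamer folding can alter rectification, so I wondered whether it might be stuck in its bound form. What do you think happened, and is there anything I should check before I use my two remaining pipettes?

You almost certainly broke the tip while changing dishes, probably by touching the bottom or wall. The current rose about 12-fold on one branch and 35-fold on the other, while the rectification ratio fell from 3.1 to 1.1. That is what a much wider opening looks like, and it would be too wide for the aptamer layer to control the current. A stuck bound state doesn't fit, since adenosine was lowering your positive current by only a few percent.

The only other cause worth checking is a leakage path from buffer splashed onto the holder. Lift the tip just clear of the bath and sweep again. If substantial current remains, clean and dry the holder and retest. If it falls to nearly zero and returns to about 40 nA on immersion with the holder dry, retire the pipette. A microscope may show the damage, but a tip can look intact and still be broken.

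For the remaining two, I'd do the following:

- Rehearse with an uncoated pipette, leaving a few millimetres of clearance and marking a safe holder height.
- Keep one dish in place and add small volumes of concentrated adenosine in PBS, mixing gently away from the tip. This saves solution too. If you must swap dishes, raise the pipette well clear and reimmerse it promptly.
- Record about ten minutes of stable baseline and a buffer-only addition before dosing, so you know whether a 3% change exceeds drift and handling effects.
- Check the current and rectification after every manipulation, so you catch any damage before adding more doses.

Keep yesterday's first two points as preliminary data and exclude everything after the swap. The 3% and 6% drops suggest the sensor was working, so start with those same concentrations, read at +0.5 V, and continue upwards, finishing with a wash to check recovery.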